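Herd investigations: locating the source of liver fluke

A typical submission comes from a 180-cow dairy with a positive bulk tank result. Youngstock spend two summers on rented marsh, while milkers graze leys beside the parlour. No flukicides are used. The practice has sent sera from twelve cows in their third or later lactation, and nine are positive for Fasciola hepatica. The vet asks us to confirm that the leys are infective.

These cows grazed marsh as heifers and were never treated. Although cattle lose most flukes within two years, a few survivors can apparently keep many cows seropositive for years. Nine positives could therefore occur even if the leys transmit nothing.

1. Obtain each cohort's grazing and treatment history, including dry periods, because any untreated exposure could explain today's result. Antibodies often disappear about six months after effective treatment, but that interval does not apply here.

2. Before turnout, bleed heifers entering their second summer, first-lactation cows and the oldest cows. The younger groups show what animals carry into the milking herd.

3. Report numerical results, since positive or negative calls conceal a decline. Calculate S/P% = 100 × corrected sample optical density / corrected positive control optical density.

4. Run coproantigen tests or egg counts on the cows. These demonstrate live flukes, although they cannot date their arrival.

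5. Plot the results against age. Low to moderate antibodies that fall with age, with few or no eggs, favour persistence. Consistently high values in old cows, with strong coproantigen and several shedders, favour reinfection. No validated S/P% threshold separates them.

6. Follow seronegative cows on the leys, because the age patterns rest on limited field observation and need checking on each farm. Repeat serology at housing and test faeces in winter or spring. Antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. Seroconversion implicates the leys only once dry-cow grazing and other exposures are excluded.

7. Report continued negative results as low risk for the seasons monitored. Repeat after an unusually wet year, when transmission may increase. An empty snail search offers little reassurance, particularly in dry weather.

8. Direct treatment and grazing changes at the heifers if only they acquire infection, and include cows if they are being reinfected. Track bulk milk antibodies to judge progress.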